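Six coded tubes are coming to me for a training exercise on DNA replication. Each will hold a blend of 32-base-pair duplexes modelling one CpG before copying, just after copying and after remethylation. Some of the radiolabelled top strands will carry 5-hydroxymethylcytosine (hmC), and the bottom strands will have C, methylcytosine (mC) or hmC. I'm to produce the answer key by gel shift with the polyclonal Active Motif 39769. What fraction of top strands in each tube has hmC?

A shifted band forms when antibody stays attached to labelled DNA and slows it in the gel. Its intensity therefore depends on both how much hmC is present and how well that hmC is recognised. With this polyclonal, short hmC/hmC and hmC/mC duplexes shift, while hmC/C stays almost entirely with the free probe.

That's awkward, because hmC/C is exactly what the freshly copied model will be. A tube could have hmC on every top strand and look nearly blank. I'd get a reassuringly empty mC/mC control too, since that only tests whether methylation is mistaken for hmC. And I can't apply a correction factor without knowing the blends.

Fortunately, the key only asks about top strands, so I can afford to lose the pairing information. I'll fully melt a dilute aliquot of each blend and snap-cool it before any antibody goes in, keeping a portion without antibody to confirm it still runs as single strands. Top-strand standards ranging from no hmC to all hmC will get identical handling, and I'll fill in the key from that curve.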